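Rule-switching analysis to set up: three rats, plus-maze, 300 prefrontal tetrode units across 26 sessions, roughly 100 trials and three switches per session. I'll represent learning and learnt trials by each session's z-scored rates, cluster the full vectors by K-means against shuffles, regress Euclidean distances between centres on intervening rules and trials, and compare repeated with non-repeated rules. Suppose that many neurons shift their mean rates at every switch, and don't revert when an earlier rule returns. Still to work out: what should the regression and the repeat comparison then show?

Distance between centres should rise with the number of intervening rules, and trial count should add little once rules are accounted for. Repeated rules should be about as far apart as non-repeated rules at comparable separation.

Each switch moves the population to a new mean. If successive shifts are roughly independent and persist, they accumulate like steps in a random walk. Squared distance then grows about linearly, so one, two and three switches give distances in the rough ratio 1 : 1.4 : 1.7, somewhat flattened by noise in the centres. Trials alone will also predict distance, because more trials usually means more switches. In the joint regression, however, steps tied to switches should load on the rule term, with variation in block length determining how precisely the two can be separated.

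A returning rule inherits the shifts made since its first appearance, so it should form a new cluster. Repeats are always at least two switches apart, so they need comparing with non-repeats after allowing for that gap. A fixed code for each rule would instead put repeats unusually close together.

Could the pattern depend on Euclidean distance ignoring covariance? With about 12 units per session, shared fluctuations could stretch the clouds and blur some K-means assignments. To erase the trend, though, they would have to swamp mean shifts in many neurons, even after averaging trials into centres and pooling 26 sessions. Z-scoring already stops high-rate units from dominating, and repeated and non-repeated pairs are measured in the same space. A covariance-weighted metric would rescale the directions, changing the sizes of the distances, but it would not bring a shifted mean back to its origin or selectively draw repeats together.

Euclidean distance is adequate here, and the analysis can go ahead as planned.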